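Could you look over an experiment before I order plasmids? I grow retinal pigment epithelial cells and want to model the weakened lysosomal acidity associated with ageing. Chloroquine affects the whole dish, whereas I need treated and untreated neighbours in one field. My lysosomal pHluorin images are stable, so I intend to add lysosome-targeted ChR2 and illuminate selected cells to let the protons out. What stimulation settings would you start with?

Change the construct first. With V-ATPase working, lysosomal ChR2 makes the lumen more acidic, and it raises pH only once the pump is blocked. Cation efflux may ease the voltage opposing the pump, though that explanation is unproven. Your pHluorin imaging would also activate the channel.

Order mCherry-tagged lysosomal NpHR3.0, a chloride pump, and coexpress it with your reporter. Record a baseline with dim 488 nm light, then stimulate the chosen cells at 594 nm. Look for gradual brightening over one to three minutes.

Plot F/F0, the background-subtracted signal divided by its prestimulation value. Use the lowest power that gives a clear response while equally illuminated cells carrying only the tag and reporter stay flat. Calibrate before reporting pH units.

These directions are known only from HEK293T cells, so verify them in your epithelium, especially if your ageing model weakens V-ATPase. If the direction is unexpected, repeat with bafilomycin A1; a reversal implicates the pump. Finally, use DQ-BSA as a slower check, expecting degradation to fall.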